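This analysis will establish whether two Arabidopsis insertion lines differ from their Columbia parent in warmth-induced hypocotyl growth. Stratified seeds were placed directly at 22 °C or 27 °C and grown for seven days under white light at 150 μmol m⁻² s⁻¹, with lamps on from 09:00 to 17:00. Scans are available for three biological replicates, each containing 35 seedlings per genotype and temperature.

Most people would first compare each line's percent elongation with the parent's, and that is appropriate here. Bright white light undermines this comparison when seedlings are warmed from germination in long days or continuous light, because wild type then barely responds. Such experiments need dimming to about 10 μmol m⁻² s⁻¹ or four days of cool pre-growth. These plates received eight-hour days, in which warmth can roughly triple wild-type length even at 150. The analysis will therefore proceed on the existing scans.

1. We will calculate mean length, L, for each genotype, temperature and replicate.
2. We will express the response as 100 × (L27 − L22)/L22.
3. We will divide each line's response by that of Columbia in the same replicate, and summarize these ratios and their uncertainty across the three replicates.
4. We will present absolute lengths alongside the ratios, since a taller cool baseline reduces the percentage for the same added growth.

Columbia will serve as the routine positive control, showing the size of the response in these cabinets.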